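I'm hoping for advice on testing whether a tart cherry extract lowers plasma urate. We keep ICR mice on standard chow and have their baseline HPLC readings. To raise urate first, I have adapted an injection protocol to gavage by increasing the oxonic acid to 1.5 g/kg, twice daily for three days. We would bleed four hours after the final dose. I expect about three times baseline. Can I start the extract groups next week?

Hold off, because your extract may have no excess urate to lower. Injection responses don't scale to gavage, and your schedule can leave concentrations at roughly saline values. Supplementing each dose with 1.5 g/kg inosine achieves only around 120 µM. Another candidate is oral potassium oxonate alone, 250 mg/kg daily for one week, which can increase urate in Kunming mice but also injure their kidneys. Reports are mixed, so pilot your choice beside saline at approximately one, two, four and eight hours. Add the extract once you have a reproducible rise.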